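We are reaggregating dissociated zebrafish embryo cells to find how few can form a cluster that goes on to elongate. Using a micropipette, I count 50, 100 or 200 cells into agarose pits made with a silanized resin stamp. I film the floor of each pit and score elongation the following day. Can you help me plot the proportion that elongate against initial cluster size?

A count of cells placed in a stamped pit is only an upper limit on the cluster's initial size. Lifting the stamp can damage agarose despite any coating, and the nonstick gel then holds cells mechanically, often for days. Losses may reach half, though evidence is sparse and your cells may differ. Before plotting, load spare pits from each casting with labeled cells at each dose. Once clusters form, take image stacks up to the rim, since your films miss the walls. Plot against cells loaded minus cells left outside, keeping the original counts only if essentially none are left out.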